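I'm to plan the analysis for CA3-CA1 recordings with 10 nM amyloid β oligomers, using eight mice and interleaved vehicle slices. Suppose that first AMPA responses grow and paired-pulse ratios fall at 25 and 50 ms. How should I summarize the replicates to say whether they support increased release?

I'm reading terminals through receptors that share their exposure, and a changed reader can obscure a changed message. Resting desensitization might lift the ratio and hide extra release, though that's unreplicated and labs' results differ. This is why an unchanged ratio needs checking by FM1-43 or pHluorin imaging in one's own preparation.

But my supposed ratio falls, and the first response grows. An upward bias could shrink that fall, but couldn't create it.

The ordinary analysis will do. I'll divide mean second slope by mean first slope for each slice, average the changes by treatment within each mouse, and compare oligomers with vehicle. I'll report that pattern as supporting increased release.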